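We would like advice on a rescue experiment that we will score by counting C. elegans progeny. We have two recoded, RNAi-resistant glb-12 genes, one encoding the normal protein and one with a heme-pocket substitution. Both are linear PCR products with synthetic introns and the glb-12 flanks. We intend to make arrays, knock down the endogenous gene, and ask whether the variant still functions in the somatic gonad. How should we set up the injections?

Somatic gonad expression from glb-12 flanks depends on the gene's own introns, even when synthetic ones are provided. As designed, either construct could fail to rescue simply through lack of expression, making a functional protein look dead.

Keep both constructs, and supply the introns separately. Amplify intron 1, introns 2 and 3 together, and intron 4 from genomic DNA. Add each purified fragment at 2–6 ng/µL to both mixes, with the rescue gene at 25 ng/µL and your marker. The benefit remains unquantified, so confirm gonadal expression before interpreting any failed rescue.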